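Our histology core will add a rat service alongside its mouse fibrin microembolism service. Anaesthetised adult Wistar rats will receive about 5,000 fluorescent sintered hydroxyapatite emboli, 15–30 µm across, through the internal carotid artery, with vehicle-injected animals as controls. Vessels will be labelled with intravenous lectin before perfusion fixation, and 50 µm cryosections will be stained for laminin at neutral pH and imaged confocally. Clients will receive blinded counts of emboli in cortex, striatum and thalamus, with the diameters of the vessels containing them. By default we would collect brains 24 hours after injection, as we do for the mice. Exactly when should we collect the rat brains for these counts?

The collection time matters chiefly if emboli disappear or move before you count them. Fibrin emboli can be lysed within hours, so your mouse counts partly reflect clearance. Sintered hydroxyapatite is not a substrate for plasmin and is practically insoluble at physiological pH over a day. It would dissolve in acid or a chelating decalcifier, but brain needs no decalcification and your staining is neutral. Rigid particles of 15–30 µm are also much wider than capillaries, so they should lodge in small arterioles almost immediately and stay there through perfusion.

Cerebral vessels can expel lodged material by enveloping it and passing it through the wall, which would leave you with emboli that have no containing vessel to measure. For solid particles of this size, as I recall the timing, that takes days to weeks. It argues against a late collection, but should affect few particles at 24 hours. Substantial phagocytic breakdown of dense ceramic is slower still.

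The blockage itself can keep intravenous lectin out of the affected segment, and hydroxyapatite can adsorb proteins, including labelled lectin and antibodies. Neither calls for a different time. Laminin outlines the basement membrane whether or not the vessel was perfused, and confocal imaging lets you distinguish that surrounding wall from a coating on a fluorescent particle. Ischaemia will cause some local swelling and injury by 24 hours, but small, scattered lesions should leave the three regions and their vessel outlines recognisable. The diameter at an embolus will partly reflect the particle wedged there, whenever you collect. Likewise, any tendency of the blade to dislodge hard particles is independent of survival time, and 50 µm sections are thicker than the emboli.

I see little risk that your default would distort these counts, and it keeps the two services on one schedule. Collect the rat brains 24 hours after injection, as you do for the mice.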